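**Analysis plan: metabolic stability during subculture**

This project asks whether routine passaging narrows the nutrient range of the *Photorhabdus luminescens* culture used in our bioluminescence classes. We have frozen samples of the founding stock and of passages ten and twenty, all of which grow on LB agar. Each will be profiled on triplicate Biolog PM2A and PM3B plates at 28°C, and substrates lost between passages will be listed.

All inocula will be prepared in ammonium-free M9 salts in place of IF-0a. That standard fluid reportedly impairs growth and respiration in this genus, so real losses could be hidden among false negatives. PM2A will receive 0.05% Casamino Acids, as inorganic nitrogen is probably unusable. PM3B will receive 20 mM D-mannose without Casamino Acids, with glutamate as its positive control. Because support for this change is limited, we will first test the founding stock in both fluids, each containing both supplements, at equal dye and cell concentrations.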